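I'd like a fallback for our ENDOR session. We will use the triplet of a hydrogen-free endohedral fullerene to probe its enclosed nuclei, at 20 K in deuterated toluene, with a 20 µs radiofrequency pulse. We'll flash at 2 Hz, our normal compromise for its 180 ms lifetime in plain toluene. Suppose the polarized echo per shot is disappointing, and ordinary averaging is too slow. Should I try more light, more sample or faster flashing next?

Before changing any of those, consider that your cycle is tuned to a slow recovery in a medium you are no longer using. Every available exit adds to the rate at which an excited state empties. If all the exits are slow, narrowing even a minor one in the surroundings delays recovery appreciably.

Here the solvent is that exit, probably through C–H vibrations, which accept energy better than C–D ones. At 2 Hz you would expect 6% of the triplets to outlast the interval, but a 240 ms lifetime leaves 12%. Those molecules have lost their initial polarization and aren't available for fresh excitation. That wouldn't explain a huge shortfall, but faster flashing would worsen it, and you might blame the sample.

So test the timing first. Solvent deuteration by itself can make a hydrogen-free triplet last longer, by roughly a third on the limited evidence available. Drop to 0.5 Hz and follow the echo for 1.5 s after the flash. Take τ from the slow absorptive decay, provided the polarization relaxes much sooner, and keep f below 1/(4.6τ) for under 1% carryover. When halving that rate leaves both τ and the echo per shot unchanged, go on to adjust light or concentration.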